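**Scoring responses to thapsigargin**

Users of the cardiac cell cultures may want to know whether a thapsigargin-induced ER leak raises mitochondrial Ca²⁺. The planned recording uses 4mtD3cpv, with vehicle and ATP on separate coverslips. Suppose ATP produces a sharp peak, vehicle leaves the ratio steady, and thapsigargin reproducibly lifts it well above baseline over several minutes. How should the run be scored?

1. **Look at the drug trace first.** In a cardiac line, 4mtD3cpv can stay flat during a small, slow leak despite responding to ATP, and such a trace calls for mito-R-GECO1. Here the ratio rises, so the probe already detects your stimulus.

2. **Measure the ratio change from baseline.** Compare it with vehicle over the same interval to account for the addition and elapsed time.

3. **Keep the probe.** There is no negative result to double-check. Score the run as a rise in matrix Ca²⁺ and continue with 4mtD3cpv.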